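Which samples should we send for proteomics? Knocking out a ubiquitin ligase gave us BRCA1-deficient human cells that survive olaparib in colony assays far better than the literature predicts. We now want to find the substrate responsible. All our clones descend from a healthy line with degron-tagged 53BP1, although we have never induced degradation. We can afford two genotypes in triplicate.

Hold the samples until you know that the knockout causes the survival. Tagging alone can remove most of a protein, without inducer or TIR1. Low 53BP1 could go unnoticed in the parent yet protect BRCA1-deficient cells, even though every clone has the tag. Compare tagged and untagged cells on a blot probed for 53BP1 itself. Repeat the colony assay on BRCA1-deficient cells with and without the ligase, each tagged and untagged. If the knockout rescues untagged cells, send that pair. Otherwise, you could be seeking a substrate to explain the tag's effect.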